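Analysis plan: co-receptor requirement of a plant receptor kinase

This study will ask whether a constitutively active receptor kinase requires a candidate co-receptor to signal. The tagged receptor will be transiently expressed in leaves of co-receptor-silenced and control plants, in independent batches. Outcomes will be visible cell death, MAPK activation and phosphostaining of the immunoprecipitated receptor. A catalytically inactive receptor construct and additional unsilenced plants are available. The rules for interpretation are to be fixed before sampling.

Quantify receptor abundance before interpreting the knockdown, and test signalling with dominant-negative co-receptor variants at matched receptor levels. Losing a partner can reduce accumulation even where kinase inactivation increases it, so weaker outcomes could reflect receptor scarcity. Evidence for this is narrow, and the direction of change will be measured for this pair.

Abundance will be assessed before tissue collapse by immunoprecipitation from equal total protein. A decrease will classify the knockdown as confounded, while unchanged or increased levels will permit the usual interpretation. Any claim of destabilisation will require checks of receptor transcripts and an unrelated membrane protein.

The primary comparison will use unsilenced plants receiving neutral, wild-type or dominant-negative constructs, with inocula adjusted to equalise receptor. Relative phosphorylation will be 100 × (Pro-Q Diamond/Sypro Ruby intensity of the receptor band) ÷ (the same ratio for the neutral control). Inactive receptor will define background.

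A signalling role will be supported if variants lower both cell death and relative phosphorylation against wild-type co-receptor. A ligand-triggered assay will test generality. Direct transphosphorylation will not be inferred.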